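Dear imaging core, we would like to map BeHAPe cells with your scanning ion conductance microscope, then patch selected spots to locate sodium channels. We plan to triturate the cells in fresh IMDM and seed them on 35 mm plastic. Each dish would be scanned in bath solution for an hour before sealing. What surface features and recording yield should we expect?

Thanks for the details. Your cells would undergo force and two changes of fluid before you describe their normal surface. Living material responds to such treatment, and an instrument records that response as faithfully as anything else. Plant researchers meet this when delivering genes into cotton with bacteria: the delivery itself activates wound genes, which can be mistaken for ordinary regulation.

We therefore suspect that your maps would contain bulges caused by preparation, and that few spots would seal. You might report those bulges as native structures. We cannot give a yield.

BeHAPe cells are known to bleb after fresh medium or pipetting shear, and they keep good morphology for only about 30 minutes in bath. Begin conditioned medium more than a week ahead, filtering it from a culture left for a week after confluence. Lift with Versene the day before your booking, resuspend in that medium, and use a 10 µm mesh in place of most pipetting. Plate several sparse dishes in the same medium. Pilot both preparations on our microscope, where the gentler one should look smoother, and shrink the scan so that mapping and recording fit within half an hour.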